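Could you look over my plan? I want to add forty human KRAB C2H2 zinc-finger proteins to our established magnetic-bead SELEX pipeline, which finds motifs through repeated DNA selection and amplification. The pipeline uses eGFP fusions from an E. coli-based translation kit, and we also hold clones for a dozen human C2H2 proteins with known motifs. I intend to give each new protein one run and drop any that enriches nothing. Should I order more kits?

Wait before ordering. In bead SELEX, human C2H2 arrays give motifs about half the time from wheat germ extract, but under a fifth from E. coli-based translation. The source is probably responsible, though protocol differences could be, so compare before converting your pipeline. Make your twelve known binders both ways. Run identical eGFP fusions, beads and washes on one plate, in duplicate, with an eGFP-only control. Switch if wheat germ recovers clearly more expected motifs, and otherwise keep your kit. Record blank proteins as unresolved and keep them on your list.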